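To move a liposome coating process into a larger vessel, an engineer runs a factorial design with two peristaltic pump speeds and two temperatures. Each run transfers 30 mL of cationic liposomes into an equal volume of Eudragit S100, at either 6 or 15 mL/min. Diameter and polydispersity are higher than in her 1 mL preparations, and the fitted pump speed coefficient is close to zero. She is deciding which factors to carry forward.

A coefficient reflects only the difference between the chosen levels. Write the diameter as

D = bare diameter + coating contribution + A(t),

where A is the contribution from clustering and t = volume/flow.

Clustering probably arises when liposomes already made negative by polymer meet incoming positive ones. Once transfer lasts much longer than charge reversal, almost every newcomer meets them, so A can level off. Her transfers take 300 and 120 seconds. Subtracting gives A(300) − A(120), which can be zero however large A is.

She therefore needs a level at which t is only seconds. Matching 1 mL at 250 µL/s requires 30 mL in four seconds, or 7.5 mL/s. She should replicate that, a single quick injection and a slow control, each into excess polymer with stirring strong enough to keep pace. She should select the lowest reproducible diameter and polydispersity against uncoated liposomes, confirm by electron microscopy, and drop rate only if the fastest transfer brings nothing. This scaling is inferred and needs checking in her vessel.

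If clustering continues, she should bracket her polymer concentration on both sides, since too little causes aggregation and more does not always help.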